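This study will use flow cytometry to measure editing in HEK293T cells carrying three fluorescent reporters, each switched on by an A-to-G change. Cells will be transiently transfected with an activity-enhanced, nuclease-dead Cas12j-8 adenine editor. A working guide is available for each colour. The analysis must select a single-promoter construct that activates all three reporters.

The default candidate will contain only alternating repeats and spacers. Although RuvC inactivation blocks array processing in vitro, such constructs edit comparably to single guides in these cells, so tRNAs and a 3′ ribozyme will be omitted. Because evidence is limited, we will verify this for our reporters. For each colour, we will divide the array's positive fraction by those from the single guide and the three-plasmid mixture, at equal editor and total guide DNA. Processing elements will be considered only if the array trails the mixture beyond replicate variation.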